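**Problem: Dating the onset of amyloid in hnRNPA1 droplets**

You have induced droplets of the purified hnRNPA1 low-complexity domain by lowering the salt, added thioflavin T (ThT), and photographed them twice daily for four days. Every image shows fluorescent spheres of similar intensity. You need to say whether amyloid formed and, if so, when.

**Explanation:** These images cannot decide it. New droplets already stain, probably because their viscosity hinders dye rotation, and they can keep their shape and brightness while fibrils accumulate in the sample. How often this happens is unknown, so drop brightening from your criteria and test directly.

**Remedy:** Repeat the incubation in a sealed plate at constant temperature with 10–20 µM ThT. Read whole wells every 15 minutes from mixing (excitation 440 nm, emission 485 nm), and subtract a dye blank. If the signal clearly outgrows control drift, report when it gets halfway from the fresh-droplet value to the plateau, using independent preparations. Extend runs that are still climbing, and record flat ones as "no conversion detected."

Compare fresh and aged material by negative-stain electron microscopy. A sustained rise together with new, unbranched fibrils establishes conversion, however the droplets look.

**Verification:** Preformed fibrils should shorten the half-time, and samples aged without dye should also contain fibrils. The plate reading will not tell you whether they grew inside the droplets.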